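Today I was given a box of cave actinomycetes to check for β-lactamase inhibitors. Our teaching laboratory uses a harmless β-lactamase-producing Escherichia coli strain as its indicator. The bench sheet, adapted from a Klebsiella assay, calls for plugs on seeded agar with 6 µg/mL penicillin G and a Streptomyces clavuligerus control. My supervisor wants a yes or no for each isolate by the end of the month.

I could not defend a "no" from that plate alone. With so little penicillin, whatever enzyme escapes a weak inhibitor probably keeps the lawn alive. S. clavuligerus could give a handsome zone while I overlooked every modest producer.

I will plan on 0, 6 and 60 µg/mL, pipetting 0, 10 or 100 µL of 60 mg/mL stock into 100 mL portions of agar. However, 60 has only limited support, and that is with Klebsiella. I must first titrate penicillin against our E. coli and make my top dose the highest that leaves growth even.

Then I will test soy agar plugs at about a week, and on either side of that, with sterile plugs and ideally a known weak producer. Zones that need penicillin make an isolate a candidate, even if they appear only at the top dose. Zones on the drug-free plate mean an antibiotic is present and leave inhibition undecided. A "yes" will need nitrocefin confirmation, and each "no" will read "not detected," followed by the medium, ages and doses I tried.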